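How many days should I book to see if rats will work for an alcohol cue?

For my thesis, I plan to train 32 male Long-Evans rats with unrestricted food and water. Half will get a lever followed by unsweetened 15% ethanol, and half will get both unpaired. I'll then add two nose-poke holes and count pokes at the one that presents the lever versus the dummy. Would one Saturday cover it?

Book about four days in a row, and run both groups without ethanol on each. Saturday alone could give a false negative, even with brief habituation on Friday. With this cue, only sign-trackers (rats that engage the lever during training) favor the active hole, and only in some later sessions.

Other labs' results differ, and food cues commonly need one test, so verify the timing in your boxes. Graph active minus inactive pokes by group and session, adding confidence intervals and showing sign-trackers separately. Choose your contrasts beforehand, adjust for multiple testing, and keep going through Tuesday.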